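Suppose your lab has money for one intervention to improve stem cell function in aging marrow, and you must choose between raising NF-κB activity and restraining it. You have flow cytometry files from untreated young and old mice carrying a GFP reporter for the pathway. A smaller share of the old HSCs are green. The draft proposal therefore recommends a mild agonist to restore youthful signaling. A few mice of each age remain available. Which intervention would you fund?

You cannot choose yet, because that share can fall while signaling rises. Weak chronic activity may produce too little GFP to detect, and strongly activated old cells may differentiate and stop being counted as HSCs. When few cells are positive, think of it this way:

Positive fraction ≈ rate of detectable activation / (GFP loss rate + excess exit rate of activated cells).

Speed up exit and the fraction shrinks with no reduction in signaling. Your agonist could be pushing a pathway that is already overactive.

First, and most important, measure the cells' own pathway in fresh marrow. Assay phospho-p65 at Ser536 in pooled lineage-negative, Sca-1+, c-Kit+ cells, which we call LSK cells. In HSCs, measure Il6 mRNA and surface IL-6R and TLR4.

Second, reopen your files and score GFP separately in CD150+ CD34− LSK stem cells and CD34+ LSK progenitors from each mouse. A stem cell shortfall relative to progenitors, seen only in old animals, fits selective exit.

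Third, ask whether the old reporter still works. Culture paired LSK aliquots for eight hours with or without LPS plus Pam3CSK4, starting at 200 ng/ml and 1 µg/ml respectively. Expect more than half to turn green with stimulation. A poor response points to silencing or impaired signaling.

Fourth, sort GFP+ and GFP− HSCs at both ages. Plate 500 in methylcellulose, wait twelve days, and replate 5,000 cells. The deficit is one minus the ratio of secondary colonies from GFP+ cells to those from GFP− cells.

Now decide. If endogenous readouts rise, restraint is the intervention worth testing, and preserved induction with a larger deficit in old cells supports loss of activated HSCs. The agonist's premise survives only if endogenous readouts fall too.

Bear in mind that the evidence comes from one reporter line, and neither explanation has been shown directly. Proving exit takes fate tracing, and a more sensitive reporter might show no reversal.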